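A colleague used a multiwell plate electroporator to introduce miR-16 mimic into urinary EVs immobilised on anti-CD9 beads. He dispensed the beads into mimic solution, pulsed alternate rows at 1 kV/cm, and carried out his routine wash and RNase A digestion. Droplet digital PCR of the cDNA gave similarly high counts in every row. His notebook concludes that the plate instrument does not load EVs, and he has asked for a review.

The antibody beads met the mimic unblocked. They retain enough through washing and digestion to conceal loading, whichever instrument pulses or counts it, so his conclusion is premature. He should preincubate the EV-beads with poly(A) carrier, at 25 µg/mL for 5 minutes, and then introduce cargo. If his reverse transcription uses poly(A) tailing, he must check compatibility. The recipe is unproven in plates, so he should verify that unpulsed counts decline. He should then add rows at 3 kV/cm, which may load more, provided the plate tolerates it without arcing.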